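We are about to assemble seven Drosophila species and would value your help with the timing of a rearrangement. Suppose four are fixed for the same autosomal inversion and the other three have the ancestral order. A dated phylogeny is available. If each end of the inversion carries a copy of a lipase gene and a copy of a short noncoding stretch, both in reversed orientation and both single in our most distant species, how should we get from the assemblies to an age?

Date the inversion from the four species that share it, and accept a date from the copies only when it agrees.

In fixed Drosophila inversions, breakpoint copies can come from an earlier duplication that the inversion split, so their divergence overstates its age. Your distant species cannot exclude this, because the duplication could have followed its departure. The evidence for the age gap is one gene pair's synonymous divergence. These patterns are known from D. mojavensis chromosome 2, so elsewhere keep open both earlier duplication and duplication by staggered breaks during inversion.

1. Mark the carriers on the phylogeny. The inversion normally lies between their common ancestor and their split from the closest noncarrier. Expect a bracket a few million years wide, as reliable as those node dates.

2. Align the two breakpoint regions against each other and against an uninverted genome to delimit the duplicates. Start with BLASTN at an E-value of 1e-3 and word size 7.

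3. Build a lipase family tree to confirm that both copies are co-orthologs of the outgroup gene. Measure synonymous divergence if the genes are intact, and noncoding divergence for the other stretch. Keep the two apart, because one inversion can carry both old and new duplicates.

4. For each pair, calculate T = K/(2r), where K is its divergence and r is 0.0111 substitutions per site per million years.

5. Compare each date with the bracket. Whether a clearly older date reflects prior duplication or clock error, the bracket still serves.

6. Where the history is unclear, examine the closest noncarrier. Adjacent orthologs of both copies show that duplication came first, while a lone copy decides nothing.

Publish the bracket as the inversion's age, add any copy date that fits as a working estimate, and list clearly older dates separately as duplication ages.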